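A blank is meant to show what happens with just one ingredient missing. To measure how much ATP an enzyme makes when starved Zymomonas bacteria meet acid, one might subtract a mutant lacking its catalytic part. But that mutant, for unknown reasons, also makes ATP poorly by other routes, so the enzyme can get too much credit.

Similarly, a mutation used to stop a horse virus's Rev protein from clustering also disrupts its localization to the nucleus. RNA export fails, and clustering looks more necessary than it is. Both tools remove more than advertised.

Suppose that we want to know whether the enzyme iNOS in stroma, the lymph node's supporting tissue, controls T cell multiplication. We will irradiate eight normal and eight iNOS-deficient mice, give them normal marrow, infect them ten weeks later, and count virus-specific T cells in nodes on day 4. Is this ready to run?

This comparison also trusts an altered organism to do everything else normally. The deficient host is our blank, and its second job is gathering cells: inflamed nodes swell by trapping passing lymphocytes. Limited evidence shows that irradiated iNOS-deficient hosts can fail at this, although unirradiated ones do not. Low counts would suggest that iNOS helps T cells multiply, when intact mice lacking it actually have about twice as many responders.

The plan therefore needs unirradiated mice of both genotypes, and uninfected animals in every group. Count all cells in a fixed set of nodes, and divide each group's infected geometric mean by its uninfected one. Read specific counts as expansion only if swelling is comparable. If deficient hosts stay near one while controls swell, report the stromal contribution as unresolved.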